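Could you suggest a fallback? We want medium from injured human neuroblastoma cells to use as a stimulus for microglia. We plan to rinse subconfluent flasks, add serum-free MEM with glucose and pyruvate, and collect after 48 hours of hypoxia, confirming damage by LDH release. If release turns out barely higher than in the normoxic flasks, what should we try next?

Look at whether your collection conditions put the cells to rest just as you cut their energy supply. A reduced supply can be quite adequate once expenditure has fallen too.

Your cells will still have glucose for glycolysis, and the rinse removes serum, which stimulates protein synthesis, a major use of ATP. Probably for this reason, serum-starved neuroblastoma cells can stay largely intact through three days of hypoxia. You would be giving the microglia medium from uninjured cells, and might decide that they ignore neuronal damage.

Alongside a check for oxygen leaks, I would therefore try keeping 10% fetal calf serum throughout, with no starvation beforehand. Deoxygenate the complete medium under 95% N₂/5% CO₂ for about 15 hours before adding it. Carry cell-free medium through as well, both as an LDH blank and as a control for the microglia.

This behaviour comes from a single line, and labs using other cells get differing results. Compare serum and no serum at 24, 48 and 72 hours, each against its own normoxic control, before collecting a large batch.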